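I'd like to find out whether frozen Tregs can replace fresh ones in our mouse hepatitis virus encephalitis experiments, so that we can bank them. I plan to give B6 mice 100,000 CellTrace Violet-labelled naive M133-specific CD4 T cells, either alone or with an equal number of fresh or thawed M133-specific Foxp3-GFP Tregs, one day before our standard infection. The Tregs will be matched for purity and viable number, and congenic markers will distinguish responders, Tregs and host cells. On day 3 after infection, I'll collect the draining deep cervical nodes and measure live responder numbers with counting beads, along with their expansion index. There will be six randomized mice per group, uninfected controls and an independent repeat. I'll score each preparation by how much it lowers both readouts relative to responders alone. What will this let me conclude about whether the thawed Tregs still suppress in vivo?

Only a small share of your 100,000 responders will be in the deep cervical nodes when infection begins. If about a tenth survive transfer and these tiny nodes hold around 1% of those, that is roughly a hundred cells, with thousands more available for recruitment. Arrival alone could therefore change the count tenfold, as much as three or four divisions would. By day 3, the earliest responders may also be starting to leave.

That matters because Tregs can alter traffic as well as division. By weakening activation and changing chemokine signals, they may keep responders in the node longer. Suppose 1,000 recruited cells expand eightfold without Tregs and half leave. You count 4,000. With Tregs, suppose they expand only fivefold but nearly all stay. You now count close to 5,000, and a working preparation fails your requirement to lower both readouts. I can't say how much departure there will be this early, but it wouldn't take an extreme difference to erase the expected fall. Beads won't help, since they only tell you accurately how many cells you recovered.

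Would the expansion index escape this? It is calculated only from the cells still present, and those that leave are likely to be the most divided. Control nodes could lose their dimmest cells while nodes with working Tregs keep theirs. Both readouts could therefore rise despite real suppression, and a thawed preparation that had lost its activity could score better than a fresh one.

Day 3 nodes alone cannot tell you whether the thawed cells suppress. I would harvest all three groups on days 3, 4 and 5, taking absolute responder counts and dye profiles from the deep cervical nodes, spleen and brain. More divided cells in the node with fewer elsewhere would suggest retention, especially if control nodes then empty first. Less dye dilution as the response develops, together with fewer responders in spleen and brain, would support suppression. Bank the thawed Tregs if fresh cells show that suppression and the thawed ones match them across sites and days in both runs.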